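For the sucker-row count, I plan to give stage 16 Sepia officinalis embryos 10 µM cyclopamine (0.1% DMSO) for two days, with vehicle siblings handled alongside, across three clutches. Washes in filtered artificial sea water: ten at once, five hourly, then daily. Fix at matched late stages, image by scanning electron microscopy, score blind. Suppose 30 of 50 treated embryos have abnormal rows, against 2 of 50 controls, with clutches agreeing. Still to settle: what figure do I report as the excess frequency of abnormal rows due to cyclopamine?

Report an excess of 56 percentage points: 60% of treated embryos had abnormal rows, against 4% of vehicle controls. A rough 95% confidence interval is 40 to 70 points, treating embryos as independent. Give the raw counts and the three per-clutch differences alongside it, so that readers can see the agreement.

Could the DMSO or all that washing account for some of the defects? The vehicle siblings get the same solvent and the same washes, so any damage from either is already included in their 2 of 50, along with spontaneous abnormalities, and is removed by the subtraction. To explain the result, handling would have to be far harsher in the treated dishes, and the groups are processed side by side. The low control rate also shows that the procedure itself does little harm. Matched staging keeps simple delay from being scored as malformation, and blind scoring keeps expectation out of the count.

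The 56-point excess can be attributed to 10 µM cyclopamine given for two days from stage 16.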